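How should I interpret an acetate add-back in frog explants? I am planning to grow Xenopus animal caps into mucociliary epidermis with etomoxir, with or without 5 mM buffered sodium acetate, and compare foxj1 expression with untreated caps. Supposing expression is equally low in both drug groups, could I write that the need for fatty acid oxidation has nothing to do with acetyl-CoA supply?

Those groups would not support that sentence. Mouse airway cells given just 5 mM acetate express less of their ciliated and goblet markers, and fixing the pH does not prevent it. My own hunch is that the extra acetyl-CoA and malonyl-CoA put a brake on fat oxidation. Anything similar in your caps could cancel out a benefit.

Labs and systems disagree, though, and acetate does compensate for lost oxidation in fly blood progenitors. So test acetate alone beside pH- and sodium-matched vehicle, etomoxir and both together, using three clutches and a starting sample. If it lowers foxj1, try a dilution series, which may or may not reveal a usable dose. Redo the rescue at a harmless concentration before checking that it restores acetyl-CoA.

I would also target ATP citrate lyase or SLC25A1 without etomoxir, to see whether limiting cytosolic acetyl-CoA copies the defect. That reduces ciliation in some airway cultures. If your caps look normal, verify depletion by histone acetylation and try knockdown or BMS-303141 before believing it.

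Leave the sentence out for now, and cut enough caps for an acetate-only group.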